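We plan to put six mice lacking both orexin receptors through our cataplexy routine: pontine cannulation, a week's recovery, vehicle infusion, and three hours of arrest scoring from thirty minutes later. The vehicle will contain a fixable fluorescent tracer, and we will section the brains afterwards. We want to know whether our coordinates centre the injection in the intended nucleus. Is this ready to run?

A supposedly neutral infusion given just before behavioural scoring catches my eye, because a control procedure can itself exhaust the response that a treatment should reduce. Pontine cannulation plus vehicle can take away some 95% of these arrests, probably through stress, whereas intraperitoneal saline does not. Your videos may well contain almost none.

That misleads only when a conclusion depends on the counts, and yours depends on where the tracer lies. A mouse with no arrests shows its injection site as clearly as one with twelve. Go ahead as planned, and compare the cannula tips and tracer deposits with your atlas.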